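Seeing few fat droplets in a larval fly gut a day after blocking the trafficking protein dynamin, you might conclude that fat export was unharmed. In fact, the gut is loaded with retained fat at six hours. The droplets dwindle afterwards, possibly because uptake fails too.

You could similarly underrate trypsin's activation of sodium channels in mouse kidney tubules. The current peaks within about five minutes and then slips back, probably as channels are destroyed. The mechanisms differ, but in both cases a later phase conceals the first.

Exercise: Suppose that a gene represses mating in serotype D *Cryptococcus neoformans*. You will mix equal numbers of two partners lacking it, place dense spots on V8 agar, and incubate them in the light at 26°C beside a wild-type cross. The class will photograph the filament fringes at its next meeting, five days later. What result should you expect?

Solution: Mixing corresponds to blocking dynamin or adding trypsin, and the photograph records only the aftermath. We therefore cannot count on a thicker fringe. Indeed, a repressor mutant can filament by about 8 hours and later have a thinner fringe than wild type, probably because its whole response runs ahead and stops sooner. The class would then wrongly infer that the gene promotes mating. Reports from different labs conflict, so treat this as a possibility to test.

Earlier observation follows from the analogies, but the best place to look has to be learned from the fungus. Alongside the spots, run diluted mixtures with matched counts down slides filmed with V8 agar, and prevent drying. Examine the sparse interior at 100–200× after 8–9, 18 and 44 hours, noting edges separately. The mutant should start first and keep more interior filaments, and those two observations should decide the gene's role.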